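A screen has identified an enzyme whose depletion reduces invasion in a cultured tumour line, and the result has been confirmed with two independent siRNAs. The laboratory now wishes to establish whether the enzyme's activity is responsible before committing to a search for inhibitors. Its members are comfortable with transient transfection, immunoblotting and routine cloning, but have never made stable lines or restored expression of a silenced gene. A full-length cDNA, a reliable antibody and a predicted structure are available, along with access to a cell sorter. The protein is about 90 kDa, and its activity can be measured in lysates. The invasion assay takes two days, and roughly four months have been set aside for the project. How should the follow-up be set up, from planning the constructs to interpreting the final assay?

Compare rescue by siRNA-resistant wild-type and catalytically inactive enzyme. Introduce silent changes across one siRNA site, then use the structure and conservation to design an active-site mutant and one inactivated differently. Change a single activator contact, if there is one, or delete the catalytic domain. Two active-site mutants could both fail through altered shape or partner binding.

Make lentiviral IRES-GFP pools, including empty vector, and sort for near-endogenous expression, confirmed by immunoblot. Allow two months, arranging biosafety approval first.

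Treat each pool with control or targeting siRNA and start invasion 48 hours later. Check lysate activity, cell number and knockdown through the endpoint, in three independent experiments.

Rescue by wild type alone supports an inhibitor search, without proving catalysis is required. Rescue by any verified inactive mutant suggests a non-catalytic role, even if the other fails. If nothing rescues despite restored activity, suspect off-target effects or the wrong isoform.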